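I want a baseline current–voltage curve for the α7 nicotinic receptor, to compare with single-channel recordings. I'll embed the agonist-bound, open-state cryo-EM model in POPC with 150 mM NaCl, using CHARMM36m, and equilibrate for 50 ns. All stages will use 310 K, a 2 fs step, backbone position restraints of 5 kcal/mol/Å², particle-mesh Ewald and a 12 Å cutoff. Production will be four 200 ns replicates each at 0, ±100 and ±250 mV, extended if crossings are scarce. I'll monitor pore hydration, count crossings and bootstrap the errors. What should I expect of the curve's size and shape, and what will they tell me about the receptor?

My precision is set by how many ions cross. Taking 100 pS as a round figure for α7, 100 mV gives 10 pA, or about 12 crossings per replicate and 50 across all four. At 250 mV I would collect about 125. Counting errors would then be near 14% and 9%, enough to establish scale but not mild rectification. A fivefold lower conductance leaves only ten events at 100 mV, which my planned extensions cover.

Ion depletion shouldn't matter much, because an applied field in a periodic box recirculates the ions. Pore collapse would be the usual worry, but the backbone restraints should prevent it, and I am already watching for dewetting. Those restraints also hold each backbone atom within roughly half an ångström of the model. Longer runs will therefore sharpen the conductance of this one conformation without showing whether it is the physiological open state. Before adopting that conformation, I should trace the whole route from bath to bath and ask whether anything besides the pore could limit current. The entrances are fixed just as firmly, and I am not monitoring them. Which ones matter is a finding from computational experiments, still thinly supported, that no calculation here could have supplied. Lateral fenestrations in the extracellular domain can carry most ions, and deposited models may leave them too tight. They loosen only over many hundreds of nanoseconds. My protocol thus risks a plausible outward conductance, a much smaller inward one, and rectification that the receptor lacks.

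I'll change the order, relaxing four agonist-bound copies for 1 µs each with no field or backbone restraints. Two late snapshots with hydrated pores and stable fenestration widths will become the restraint references for production. Running the original coordinates alongside will show whether inward conductance recovers. I'll compare each slope with recordings separately, expecting the order of 100 pS and treating leftover rectification as possibly artificial.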